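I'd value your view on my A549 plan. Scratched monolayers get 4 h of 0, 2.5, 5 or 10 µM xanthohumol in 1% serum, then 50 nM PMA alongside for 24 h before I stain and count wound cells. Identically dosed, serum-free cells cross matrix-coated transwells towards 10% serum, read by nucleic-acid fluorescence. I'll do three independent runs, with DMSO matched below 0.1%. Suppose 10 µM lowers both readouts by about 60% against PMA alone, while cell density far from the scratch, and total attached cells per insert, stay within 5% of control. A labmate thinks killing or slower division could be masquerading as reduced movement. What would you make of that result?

I'd read that as xanthohumol inhibiting PMA-stimulated migration and invasion at 10 µM.

Your labmate's question is a fair one, since this compound can slow growth or kill cells at high enough exposure, and low serum leaves more of it unbound. But what would that look like? To remove 60% of the counted cells by death or lost divisions, it would have to make an obvious dent in the overall population. You have density away from the scratch and total attached cells per insert both within 5% of control, measured under the actual assay conditions.

Could division be blocked only at the wound edge, where cells have room? A549 cells double roughly daily in full serum, so even complete arrest would at most about halve that count over 24 h, and they'll be cycling much more slowly in 1% serum. Nor would that explain the inserts, where the same number of cells is present but far fewer have crossed.

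So the cells are there and are moving less. Go ahead as planned, and report the cell totals beside both readouts.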